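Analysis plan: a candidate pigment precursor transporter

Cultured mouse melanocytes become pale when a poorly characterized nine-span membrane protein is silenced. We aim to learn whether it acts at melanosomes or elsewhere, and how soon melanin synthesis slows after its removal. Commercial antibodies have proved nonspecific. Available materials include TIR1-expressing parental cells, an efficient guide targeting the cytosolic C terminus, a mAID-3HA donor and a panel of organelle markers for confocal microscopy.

Two knock-ins will be generated together, one with 3HA and one with mAID-3HA, sharing all other donor sequences. The 3HA cells will supply the organelle assignment. Relying on the degron fusion could wrongly exclude melanosomes, because the cassette may detain most of the protein upstream. Normal growth and color would not rule this out, as a minor correctly sorted pool might suffice. The frequency of this effect in mammalian cells has not been established.

Before any auxin treatment, several clones of each genotype will be imaged with melanosome, Golgi and endoplasmic reticulum markers. The endpoint is HA intensity within a marker mask divided by whole-cell HA intensity, both corrected for background. Where genotypes differ more than sibling clones, the 3HA result will stand, pending confirmation by mass spectrometry of fractionated untagged melanocytes.

The degron cells will then provide the timing data. If missorted, they will be retained only with normal untreated behavior, efficient degradation, rescue by a degron-free copy and agreement with the silencing phenotype. Untreated degron cells and auxin-treated parents will serve as controls.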